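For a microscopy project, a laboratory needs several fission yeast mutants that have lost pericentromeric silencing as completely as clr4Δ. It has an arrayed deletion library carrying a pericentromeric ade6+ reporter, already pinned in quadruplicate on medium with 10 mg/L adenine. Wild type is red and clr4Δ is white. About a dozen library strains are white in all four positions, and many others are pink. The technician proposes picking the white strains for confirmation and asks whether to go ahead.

**1. When does colour give a poor shortlist, and does that apply here?**

Colour performs poorly when a screen must recover partial defects. Those are sought among pink colonies, where known silencing genes are sparse, possibly because many deletions affect pigment for other reasons. Such a screen is better served by grading growth without adenine into four classes and keeping the top two.

This laboratory needs only mutants as severe as clr4Δ, so the pink class plays no part in its decision. For strong defects, colour and growth perform about equally well. The technician should go ahead with the existing plates, since pinning the library again would take most of a week for little expected gain.

**2. How should the strains be picked and confirmed?**

First, compare each candidate with the controls on the same batch of medium, and take those whose four colonies match clr4Δ. Streak them to single colonies and check that they stay white. Next, divide the number of known silencing genes in this set by the number of strains. Familiar genes should be well represented, which provides a local check on guidance that rests on limited evidence.

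Verify each deletion by PCR, because library strains are sometimes incorrect. Then measure native centromeric transcripts by RT-qPCR beside wild type and clr4Δ. At least twice the wild-type level indicates derepression, but this project should keep the strains that approach clr4Δ. If a white strain has normal transcript levels, a ura4+ reporter at the same site can show whether its effect is specific to adenine.

**3. What can the laboratory conclude from the final set?**

It will have confirmed, strongly derepressed mutants suitable for its microscopy. It cannot conclude that the remaining strains silence normally, and the library says nothing about essential genes. Neither limit prevents the project from proceeding.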